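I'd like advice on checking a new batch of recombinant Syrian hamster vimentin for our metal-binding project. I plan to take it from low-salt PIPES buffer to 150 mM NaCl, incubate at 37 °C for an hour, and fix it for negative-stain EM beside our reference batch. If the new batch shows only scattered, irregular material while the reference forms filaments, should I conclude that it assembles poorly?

Compare the two batches on identically prepared grids, and take the difference at face value. Sparse grids mislead when vimentin is assembled with zinc, which causes association and fibres on glass while leaving little to see by EM. Your inducer is NaCl, and the regular filaments it produces show up well in negative stain. Fix, stain and survey the grids as you normally would. If the reference gives long filaments and the new batch gives only irregular scraps, record the new batch as assembling poorly.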